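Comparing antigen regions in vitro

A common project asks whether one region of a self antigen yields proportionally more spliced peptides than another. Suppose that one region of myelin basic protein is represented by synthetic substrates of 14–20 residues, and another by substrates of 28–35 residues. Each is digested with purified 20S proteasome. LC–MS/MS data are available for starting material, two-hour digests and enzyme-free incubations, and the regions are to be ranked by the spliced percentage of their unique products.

Digest products arise from two kinds of fragment. Those retaining a substrate end require one cleavage, whereas internal fragments require two. The former are more abundant and are thought to supply splicing preferentially. Expect roughly half of terminal products to be spliced, but only 10–15% of internal products. Extra length adds only interior, so a raw ranking favors the region represented by shorter substrates.

1. Subtract products found without enzyme. Also exclude those sharing junctions with deletions or other faulty precursors in the starting material, since digested impurities mimic splicing and escape that control.
2. Classify products as terminal when any part includes the first or last substrate residue, and otherwise as internal. Flag ambiguous assignments.
3. Express each substrate's share as wT + (1 − w)I, where w is the terminal proportion and T and I are the spliced fractions within each class.
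4. Compare regions using I, resampling whole substrates for uncertainty.
5. Confirm decisive products with a separately synthesized batch.

The expected levels rest on limited evidence and depend on the search pipeline. Check that w falls with length while T and I hold steady. If they drift, compare at matched lengths.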